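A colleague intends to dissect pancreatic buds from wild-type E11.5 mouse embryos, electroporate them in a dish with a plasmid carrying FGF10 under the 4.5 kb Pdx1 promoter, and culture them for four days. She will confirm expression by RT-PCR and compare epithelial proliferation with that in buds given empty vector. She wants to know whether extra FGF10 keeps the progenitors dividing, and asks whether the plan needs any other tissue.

No other tissue is needed. The concern with this construct arises in whole transgenic embryos, where it is also expressed in lung and deforms that organ in roughly half of founders. Such experiments require prenatal collection of every lobe. Here the plasmid goes in only after the pancreatic buds have been isolated, so there is no lung to receive or express it. Buds electroporated with empty vector and cultured in parallel are the appropriate comparison. She should confirm the transcript and measure proliferation as she proposes.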